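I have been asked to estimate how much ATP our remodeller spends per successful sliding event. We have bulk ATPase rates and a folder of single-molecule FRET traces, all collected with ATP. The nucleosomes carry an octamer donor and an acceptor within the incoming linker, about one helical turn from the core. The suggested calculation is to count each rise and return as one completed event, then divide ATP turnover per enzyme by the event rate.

These traces arise when linker DNA brings its acceptor nearer the octamer donor, and that can happen without successful sliding. Enzyme binding can generate something like half the rise, with returns as frequent as those seen with ATP. Real pulling must also take the acceptor into the core, where it may block progress until the DNA slips back. My denominator could therefore be full of binding events and failures.

I will first find out whether this substrate slides properly. That means running it on a native gel alongside dye-free and exit-labelled nucleosomes, with the same linkers and reaction conditions, and comparing product mobility and product intensity as a share of all nucleosome intensity. Obstruction is thinly documented and other groups' results vary, so I cannot assume either outcome.

Next I need traces without enzyme, with enzyme alone and with enzyme plus non-hydrolysable analogue. Using one donor labelling class, with blinks and bleaching removed, I will see how far ATP increases peaks and return frequency.

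If the label impairs sliding, I will count productive steps on an exit-labelled construct with a long entry linker. The ATP cost must wait until then.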